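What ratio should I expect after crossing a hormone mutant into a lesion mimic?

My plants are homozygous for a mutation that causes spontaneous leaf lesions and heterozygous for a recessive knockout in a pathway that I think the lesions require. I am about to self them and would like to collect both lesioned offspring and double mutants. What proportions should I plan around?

Look at those heterozygotes under inducing conditions first, beside the lesion mutant alone. Dominance depends on trait and background, so the label "recessive" cannot settle this. For example, one copy of the normally recessive sid2 prevents lesions in Arabidopsis atips1, although other mutants may differ.

If your heterozygotes form lesions and homozygotes are suppressed, expect three quarters lesioned. If heterozygotes stay clean, expect one quarter lesioned, with only a third of the clean offspring being double mutants. Until you know, plan for one quarter, and genotype every clean plant you keep.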